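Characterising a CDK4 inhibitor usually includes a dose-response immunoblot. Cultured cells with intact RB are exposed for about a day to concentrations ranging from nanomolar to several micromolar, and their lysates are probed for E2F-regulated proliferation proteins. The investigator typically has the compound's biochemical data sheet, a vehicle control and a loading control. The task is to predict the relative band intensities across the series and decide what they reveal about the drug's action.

Base the prediction on every CDK the compound can reach. Reasoning from CDK4 alone gives a fall to a plateau, and it is tempting to assume that hitting further kinases only deepens the fall. However, inhibiting CDK1 or CDK2 can change the place of arrest. Cells held in G1 contain little cyclin B1 or FOXM1, while cells held in G2/M contain a great deal. More drug can therefore produce stronger bands in a culture that is still not growing.

1. Collect Ki values across the CDK family, preferably from a single assay platform, since laboratories differ in their estimates.

2. Set the doses against each target. For an ATP-competitive compound, IC50 = Ki × (1 + [ATP]/Km), where Km is that kinase's Michaelis constant for ATP. Cellular ATP and serum binding make this a rough guide, but even several-hundred-fold selectivity can be exhausted at micromolar doses.

3. If the highest dose plausibly reaches CDK1 or CDK2, predict a minimum at intermediate doses followed by partial recovery. With atirmociclib, for example, expect several bands at about 4 µM to be stronger than at middle doses, yet generally weaker than vehicle. If all doses remain selective, predict a simple decline.

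4. Run replicate twofold dilutions and plot each protein separately without imposing a monotonic fit. Some proteins will stay suppressed.

5. Measure DNA content, RB phosphorylation and growth at matching concentrations. On-target action gives G1 accumulation and reduced RB phosphorylation. Recovering markers with a growing G2/M fraction and continued growth inhibition suggest other targets. If growth also recovers, consider escape or loss of exposure.

6. Test an RB-deficient line and a more selective comparator. Reserve mechanistic conclusions for doses below those with substantial activity in the absence of RB.

The link between rebound and other CDKs rests on correlation, and no particular kinase has been shown to cause it. Repeat these checks whenever the cell line or exposure time changes.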